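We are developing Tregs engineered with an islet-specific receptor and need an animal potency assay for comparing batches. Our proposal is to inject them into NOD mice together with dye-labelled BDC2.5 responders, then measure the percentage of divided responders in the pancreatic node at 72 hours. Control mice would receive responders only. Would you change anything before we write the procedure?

Yes, because that readout could fail a good batch. Antigen-specific Tregs appear to detain divided cells in the node, inflating your percentage even while restraining division. Sample both arms on days 3, 4 and 5, adjusted by a responder-only pilot. Measure absolute responder numbers and dye dilution in pancreatic node, spleen and pancreas, gating out Tregs. Score potency from reduced dilution and lower numbers across organs, with apoptosis unchanged. Detention is unproven for your product, so look for its signature: surplus divided cells in the node alongside a shortage downstream.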